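Dear student,

A quick look at the chemistry says that detergent gels must separate DNA from glutaraldehyde-fixed p53 protein, since that fixative barely reacts with double helices. In fact, short labelled DNA remains with the protein in a cold gel, whether attached or merely caught we don't know.

You might equally expect bacteria in ethanol-preserved milk to lose their DNA when the host's is digested away. Somehow, enough can remain to reveal scarce organisms. Both predictions mistake a plausible loss for a total one. Now consider your proposal.

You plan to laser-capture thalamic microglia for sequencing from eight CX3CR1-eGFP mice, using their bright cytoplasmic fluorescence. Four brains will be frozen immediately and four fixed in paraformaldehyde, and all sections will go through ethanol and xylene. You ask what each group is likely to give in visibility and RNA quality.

Your label, like those DNAs, faces a treatment that it seems unlikely to withstand. I expect faint cells from the frozen brains and poorer, scarcer RNA from the fixed ones. You would then conclude that unfixed eGFP cannot last, and sacrifice RNA unnecessarily.

It can last, provided the brain gets sucrose first, which neither analogy could have told you. Bright cells then stay recognisable after xylene, and RNA integrity numbers can exceed 8. Please try one mouse without fixative. Perfuse with PBS followed by 20% sucrose, 20 ml of each, soak the brain overnight in 30% sucrose, and freeze at −40 °C in isopentane. Check fluorescence and RNA on a fully dried section before committing the other seven.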